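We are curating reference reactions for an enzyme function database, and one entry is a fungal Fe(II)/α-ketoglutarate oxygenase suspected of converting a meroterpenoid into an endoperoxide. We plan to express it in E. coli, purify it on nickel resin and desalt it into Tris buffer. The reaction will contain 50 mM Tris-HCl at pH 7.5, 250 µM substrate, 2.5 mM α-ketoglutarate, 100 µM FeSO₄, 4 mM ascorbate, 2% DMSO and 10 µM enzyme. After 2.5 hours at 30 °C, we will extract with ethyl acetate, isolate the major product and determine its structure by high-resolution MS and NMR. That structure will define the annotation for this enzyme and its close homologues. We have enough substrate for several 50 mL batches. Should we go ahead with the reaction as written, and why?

The annotation will be right only if the isolated compound is the one the enzyme releases.

Several possible problems are minor. The α-ketoglutarate is in tenfold excess (2.5 mM against 0.25 mM), desalting removes most imidazole and free nickel, and 2% DMSO is usually tolerated. Oxygen could limit a 50 mL batch, but shaking in a large flask should supply enough.

Product survival is less secure. With 100 µM iron and 10 µM enzyme, at least 90 µM iron lies outside the active sites. Ferrous iron can cleave peroxide bonds, giving alkoxyl radicals that rearrange or are reduced, and 4 mM ascorbate can keep regenerating it. Although these conditions are customary for this enzyme family, 2.5 hours of exposure could convert a true endoperoxide into a different, stable major product.

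Would the analysis expose that? A rearranged product can have the same formula, and NMR would correctly identify the wrong molecule. A no-enzyme control would also look clean, because the starting material never forms the vulnerable peroxide. Some endoperoxides tolerate such mixtures, so decomposition is only a risk, but any error would spread to the homologues.

Simply omitting ascorbate is not a safe remedy, since turnover may require a reductant.

The preparative reaction should therefore wait for a small LC-MS time course, from about one minute to 2.5 hours, comparing the written mixture with one containing roughly 10 µM iron and reduced ascorbate. Samples should be extracted immediately and kept cold. The shortest, lowest-iron incubation giving useful amounts of the earliest product should then be scaled up. Before annotation, that purified product should be exposed to the original mixture without enzyme to see whether later products arise chemically.

Less iron and a shorter incubation are likely to preserve an endoperoxide better, although whether this particular one would decompose remains uncertain.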